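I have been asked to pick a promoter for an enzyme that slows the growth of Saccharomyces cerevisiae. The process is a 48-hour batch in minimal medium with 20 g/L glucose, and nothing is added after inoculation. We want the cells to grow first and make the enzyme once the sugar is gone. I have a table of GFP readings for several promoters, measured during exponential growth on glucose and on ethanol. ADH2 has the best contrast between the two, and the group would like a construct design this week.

Cells consuming their own ethanol after glucose runs out are in a different state from cells grown on ethanol alone. My table describes only the latter. In our batch, ADH2 could give something like thirtyfold less than its ethanol reading suggests. The reason is unsettled, but it may switch on when protein synthesis is already limited. I need time courses in our own process.

First, I will match candidates to the harvest. SSA1 and HXT7 both rise across the diauxic shift, with HXT7 peaking at about one day and SSA1 at about two. SSA1 is therefore my first choice, and ADH2 stays only as a comparator.

Second, I will put each ahead of GFP with the same terminator, integrated at one locus to fix copy number. I also need a TEF1 benchmark and a GFP-free strain.

Third, I will grow them in our production medium, buffered with 100 mM MES. I will sample early, about every four hours around the shift, and onward to 48 hours. Glucose and ethanol measurements will locate the shift, whose timing depends on strain and inoculum.

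Fourth, I will immediately run 5,000 to 10,000 cells per sample on the cytometer. From mean fluorescence, forward scatter and side scatter, I will calculate N = FL / sqrt(FSC × SSC) and report 100 × (N / Nref − 1), taking Nref from the parallel GFP-free culture.

Fifth, I will look for low early expression together with high absolute expression during production. SSA1 responds to stress, so I must check for leakage in the producing strain. Stable GFP accumulates, so a late peak will not prove continuing transcription.

Finally, I will put the enzyme behind the best two promoters and compare growth and titre. Support for SSA1 is thin and comes from reporters, and a strain that grows well again may simply be making nothing.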